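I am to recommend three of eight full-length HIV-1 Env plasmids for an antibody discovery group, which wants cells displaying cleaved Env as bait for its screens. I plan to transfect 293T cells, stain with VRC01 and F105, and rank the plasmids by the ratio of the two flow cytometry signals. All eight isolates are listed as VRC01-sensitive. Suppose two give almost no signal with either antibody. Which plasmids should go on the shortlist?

I can't rank those two yet, because dividing one near-background signal by another tells me nothing about cleavage. Their listed sensitivity doesn't guarantee staining either. JRCSF Env on transfected 293T cells is well expressed and behaves as efficiently cleaved, yet it barely stains with VRC01 or b12, both of which neutralize its pseudovirus. My ranking could throw away good bait.

I need an expression marker outside the CD4 binding site, so I'll choose 2G12 or PGT121, checking that each isolate carries the epitope. Then I'll compare the cleavage-dependent antibody PGT151 with that marker, and separately compare F105 with it. Strong PGT151 and weak F105 binding would support cleavage, though indirectly.

I'll also stain JRFL, a cleaved Env that stains strongly, with VRC01, F105, PGT151 and 2G12. If a dim candidate matches it for 2G12 and PGT151 and has low F105, the ratio is probably misleading me.

The six others can be judged by the ratio wherever VRC01 is strong. The dim pair stays in contention, and I'll write the shortlist after the extra stains.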